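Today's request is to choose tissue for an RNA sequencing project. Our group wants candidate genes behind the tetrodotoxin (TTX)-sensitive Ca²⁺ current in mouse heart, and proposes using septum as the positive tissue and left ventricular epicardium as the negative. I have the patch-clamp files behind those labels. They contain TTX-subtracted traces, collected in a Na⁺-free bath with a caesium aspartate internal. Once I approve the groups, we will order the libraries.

I cannot approve that negative label yet. Internal Cs⁺ exits through Na⁺ channels, stays in the TTX difference trace, and can bury an inward Ca²⁺ current. We might end up sequencing two positive tissues.

First I need both regions recorded again with impermeant N-methyl-D-glucamine (NMDG⁺) inside, keeping Cs⁺, K⁺ and Na⁺ out of the solutions. Then I will subtract, normalise to capacitance and choose groups from the current–voltage curves. The modest evidence for unmasking concerns the apex, so epicardium needs this direct test. Even a remaining difference would not prove that channel composition differs.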